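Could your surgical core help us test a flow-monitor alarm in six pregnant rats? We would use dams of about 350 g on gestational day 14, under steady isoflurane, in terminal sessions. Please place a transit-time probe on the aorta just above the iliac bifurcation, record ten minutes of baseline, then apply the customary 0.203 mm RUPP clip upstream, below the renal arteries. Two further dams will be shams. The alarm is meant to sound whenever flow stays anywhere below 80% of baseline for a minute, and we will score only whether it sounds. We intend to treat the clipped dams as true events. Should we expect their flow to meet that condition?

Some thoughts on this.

What is the usual expectation? This clip lowers pressure downstream by roughly 40 percent, and flow should fall with it. But pressure and flow are different things, so I should ask how flow could stay above 80 percent of baseline.

Could the hindquarters dilate enough to compensate? They will probably dilate somewhat. But isoflurane has already relaxed those vessels, leaving less reserve. The clip also squeezes an aorta more than a millimetre wide into a gap of a fifth of a millimetre, which must hold both walls too. With so tight a slit, I doubt dilation could restore most of the flow.

Could collaterals rescue it? The full RUPP procedure also clips the ovarian supply, because that route helps sustain the uterus. You have not included those clips. Does that matter? It would if you were measuring placental perfusion. But ovarian blood reaches the uterus without passing your probe, so it cannot restore your reading. Some blood might enter through lumbar branches between clip and probe, though I expect little within minutes. Collateral growth takes days, and these sessions are terminal.

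Could flow fall too far? It might drop well beyond the reduction usually quoted for the uterus. But your alarm accepts anything below the threshold, so a deeper fall still counts. Steady anaesthesia limits baseline drift, and the shams will show whether handling alone triggers it.

Yes, I expect the clipped dams to meet the condition, and I am quite confident of that. Go ahead as planned and treat them as true events.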